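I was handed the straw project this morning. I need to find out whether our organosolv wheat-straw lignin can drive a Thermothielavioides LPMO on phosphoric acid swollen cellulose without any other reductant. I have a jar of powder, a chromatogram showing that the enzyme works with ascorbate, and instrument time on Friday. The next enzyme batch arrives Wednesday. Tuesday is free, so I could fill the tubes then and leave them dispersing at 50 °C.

On reflection, I'll only weigh powder on Tuesday. Soaking sounds useful because dissolved phenolics probably ferry the electrons, yet a warm day with cellulose can reduce product even when everything stays in the tube. Rinsing the lignin could leave almost no activity. I'll add buffer, cellulose and enzyme to the dry lignin together on Wednesday, and if the enzyme is late, everything waits. Support for this is slim and other labs' experience varies, so I'll later compare replicate held and fresh mixtures, giving both equal time with enzyme.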